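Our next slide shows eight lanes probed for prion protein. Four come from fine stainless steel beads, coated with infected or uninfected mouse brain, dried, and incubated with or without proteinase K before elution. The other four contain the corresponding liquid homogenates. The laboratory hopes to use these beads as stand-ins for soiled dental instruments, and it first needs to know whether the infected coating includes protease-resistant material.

You have learned that resistant prion protein runs 6–8 kDa lower after digestion. Apply that rule to the liquid lanes, where the infected sample should drop to about 19–30 kDa and the uninfected sample should vanish.

For the beads, do not insist on that drop. Protein dried onto steel and digested there may give paler bands exactly where the undigested protein runs. Call that a failed digest, and you may overlook material that can still transmit disease.

How, then, do you know that the enzyme worked on the surface? Look at the uninfected beads. Both coatings should give convincing signal without enzyme, and the uninfected coating should disappear with it. That tells you that sticking to steel does not by itself protect normal protein. Whatever prion protein remains on the infected beads now counts as resistant, at either height. Should the uninfected beads keep a band, adjust the enzyme concentration and repeat.

Our knowledge here rests on one strain and one set of conditions, so run these eight lanes whenever you change systems.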